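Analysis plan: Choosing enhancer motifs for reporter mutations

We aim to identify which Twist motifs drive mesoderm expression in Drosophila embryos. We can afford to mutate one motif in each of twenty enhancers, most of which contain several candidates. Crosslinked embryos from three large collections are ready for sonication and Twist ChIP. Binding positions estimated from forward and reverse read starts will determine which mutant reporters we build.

Sonicated ChIP fragments span the crosslink, so their forward 5′ ends lie left of the bound site and their reverse ends lie right. Our choice of mutations depends on preserving this arrangement. On-bead tagmentation mixes the strands and can favor longer fragments, which could lead us to mutate an unbound neighbor and wrongly dismiss Twist's role.

We will therefore ligate adapters to the sonicated ends. After shearing to short fragments and immunoprecipitating, we will elute, reverse crosslinks, purify, end-repair, A-tail, ligate and index. We will remove dimers, retain short inserts and sequence paired-end.

Because the supporting evidence covers few factors, a pilot will examine isolated motifs in 200 bp and 2 kb windows. After background subtraction, (forward ends left + reverse ends right)/(all ends) should approach 1, with 0.5 indicating complete mixing.

Each site will be placed at (forward mode + reverse mode)/2. Summit-to-motif distances and replicate agreement will set the tolerance. We will build a reporter only where exactly one motif lies within that tolerance, and list other enhancers as unresolved.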